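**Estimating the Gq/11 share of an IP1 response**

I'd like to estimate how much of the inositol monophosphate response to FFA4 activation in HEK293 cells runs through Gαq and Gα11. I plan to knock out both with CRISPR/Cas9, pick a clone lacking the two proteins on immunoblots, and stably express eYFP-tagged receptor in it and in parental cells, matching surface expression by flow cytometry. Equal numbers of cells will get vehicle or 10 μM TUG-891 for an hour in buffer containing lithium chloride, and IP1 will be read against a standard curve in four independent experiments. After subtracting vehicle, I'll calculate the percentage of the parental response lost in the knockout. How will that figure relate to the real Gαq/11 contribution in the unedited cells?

The knockout measures the Gαq/11 share fairly provided the remaining routes to IP1 behave as they did before editing. A clone could have altered levels of other G proteins, but to distort your figure these would have to drive substantial phospholipase C activity. Gα14 and Gα15/16 are scarcely expressed in HEK293 cells, and Gi-derived Gβγ stimulates the enzyme poorly there without active Gαq. Modest compensation therefore has little to work with, and clonal variation in a near-zero residual response barely changes the percentage lost.

The reagents also deserve a look. Lithium affects targets besides inositol monophosphatase, but it and the solvent are present in both lines and their vehicle controls, and neither should create an alternative pathway. TUG-891 at 10 μM can activate FFA1, but these cells have little of it compared with your overexpressed FFA4. The eYFP tag is common to both lines, with surface expression matched.

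I expect the knockout to lose nearly all the agonist-induced IP1, roughly 90–100%, and that figure should closely reflect the real Gαq/11 dependence in receptor-expressing parental cells under these conditions. It includes any Gβγ contribution that itself requires Gαq/11. Your plan is sound as it stands.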